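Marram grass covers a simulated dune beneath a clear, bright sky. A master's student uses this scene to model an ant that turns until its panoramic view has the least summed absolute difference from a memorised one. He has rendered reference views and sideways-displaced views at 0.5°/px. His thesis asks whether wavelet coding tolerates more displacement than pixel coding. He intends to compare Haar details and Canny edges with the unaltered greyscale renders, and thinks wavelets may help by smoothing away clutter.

**Question 1. If wavelets beat the unaltered renders, what must he do before crediting them?**

He must see whether they also beat pixels with the sky removed. Differences between bright sky and grass probably dominate raw matching, making it follow the nearby silhouettes that shift most. Wavelet details and edges are already zero across uniform sky, so his comparison mixes two effects.

He should take the renderer's sky mask, check that it leaves pale sand untouched, and zero the masked pixels in both memorised and current greyscale views. All other intensities stay. After confirming that sky-to-terrain contrast has fallen, he should make this his main baseline and show raw greyscale beside it. At 1°/px, the change can be enough to take pixels from about the bottom to a tie with edges, above wavelets.

**Question 2. How can he test his idea about smoothing?**

He should compare all encodings at 0.5, 1, 2 and 4°/px, starting with first-level vertical Haar detail magnitudes and trying horizontal details on coarse images. For each, he finds the sideways distance at which 10% of locations have errors above 22.5°, then checks the order with other thresholds.

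He should expect the opposite of his idea. Wavelets tend to lead only at high resolution, where distant grass gives strong fine-scale coefficients and acts as a stable landmark. Blurring hands the weight to nearby clumps. Adding coefficient magnitudes down each column reveals which plants count most.

**Question 3. How far will his ranking generalise?**

He must measure that, repeating with 5° and 10° of pitch and roll and with an obstruction. Wavelets may cope best with strong pitch, while masked pixels tend to tolerate roll and edges tend to tolerate obstruction. The evidence for these patterns is narrow, so dark skies, different plants and route following each need their own test.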